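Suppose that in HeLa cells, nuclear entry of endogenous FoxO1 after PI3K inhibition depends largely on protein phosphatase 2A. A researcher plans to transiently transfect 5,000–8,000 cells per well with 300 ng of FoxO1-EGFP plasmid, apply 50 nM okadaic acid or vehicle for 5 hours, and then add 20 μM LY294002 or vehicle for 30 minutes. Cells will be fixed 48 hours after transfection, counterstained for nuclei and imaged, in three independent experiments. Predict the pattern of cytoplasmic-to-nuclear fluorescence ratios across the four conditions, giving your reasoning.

Your ratio reports where EGFP is, so the question is whether it follows normally regulated FoxO1. The fusion is roughly 100 kDa, too large to diffuse readily through nuclear pores, and its location should reflect the balance of import and Akt-driven export.

Overexpression is worth considering, because 300 ng is generous for so few cells. If the fusion saturated Akt or 14-3-3, it would be nuclear before treatment, and if it saturated the phosphatase, it would respond weakly to LY294002 alone. However, the enzymes act catalytically and 14-3-3 is abundant, so saturation would most likely be confined to the brightest cells. It would have to affect most of the scored cells to erase the pattern, and a cytoplasmic baseline with a clear LY294002 response would show that it had not.

Okadaic acid can also round cells, mixing cytoplasmic light into the nuclear outline. That would push ratios towards one, but is unlikely to make strongly nuclear FoxO1 look cytoplasmic in cells that remain spread with intact nuclei. If PP2A were not needed, you would still see bright nuclei after both drugs, so the two outcomes should be distinguishable.

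I expect vehicle alone to give a high cytoplasmic-to-nuclear ratio, above one, assuming serum-containing medium. LY294002 alone should give much the lowest ratio, probably below one, as Akt activity falls and PP2A removes the phosphates that keep FoxO1 out. Okadaic acid alone should give a ratio similar to vehicle or somewhat higher. Okadaic acid followed by LY294002 should leave the ratio high, close to okadaic acid alone with at most a small fall, because stopping new phosphorylation achieves little when the existing phosphates cannot be removed.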